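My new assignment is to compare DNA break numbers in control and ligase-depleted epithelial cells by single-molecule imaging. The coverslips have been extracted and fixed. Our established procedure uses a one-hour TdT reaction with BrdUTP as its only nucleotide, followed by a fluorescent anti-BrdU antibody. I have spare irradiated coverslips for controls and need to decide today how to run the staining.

Since I am counting separate sites, I should ask whether the enzyme could build undetectable tails. That is a concern when a bulky dye-dUTP shares the reaction with abundant natural dNTPs. The natural ones seem to go on much faster, which is the reason for using a dye-heavy mixture and a 12-hour incubation in those experiments.

Our tube contains only BrdUTP. It is a small analogue that TdT accepts readily, nothing competes with it, and the fluorophore arrives afterwards on the antibody. That source of missed breaks is absent, so I will follow our established procedure.

I'll run the hour at 37 °C, wash, block and apply the antibody, handling both groups together. An irradiated coverslip will show that the staining works, and another with TdT left out will measure antibody background. After imaging with matched settings, I'll subtract that background and compare clusters per nucleus. I will describe them as detected DNA ends, because detection need not be complete and free 3′ ends also occur outside double-strand breaks.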